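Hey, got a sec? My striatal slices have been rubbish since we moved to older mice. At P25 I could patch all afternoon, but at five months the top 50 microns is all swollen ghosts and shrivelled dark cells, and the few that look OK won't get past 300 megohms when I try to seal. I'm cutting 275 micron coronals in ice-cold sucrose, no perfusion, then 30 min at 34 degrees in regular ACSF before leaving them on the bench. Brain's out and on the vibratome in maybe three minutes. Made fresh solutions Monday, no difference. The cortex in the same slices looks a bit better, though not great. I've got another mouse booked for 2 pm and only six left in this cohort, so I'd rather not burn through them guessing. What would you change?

I'd perfuse and switch to NMDG recovery. Older neurons swell badly when rewarmed in full sodium, so your recovery step is the main suspect, followed by the lack of perfusion.

For 2 pm:

- Make, in mM, 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate and 3 sodium pyruvate. Bring to pH 7.3 to 7.4 with HCl before adding 10 MgSO4 and 0.5 CaCl2. Aim for 300 to 310 mOsm.
- Under deep anaesthesia, perfuse with 25 ml, chilled and carbogenated, if your protocol allows. Cut in the same solution.
- Recover in it at 34 degrees for 10 to 12 minutes. Use a timer, because overstaying makes sealing harder.
- Hold for an hour at room temperature in the same recipe, with NaCl replacing NMDG and 2 mM each of calcium and magnesium, adjusting pH with NaOH.
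- Patch 50 to 80 microns deep.

Give one hemisphere your old recovery, so one mouse tells you whether that's the culprit. If both look bad, check the vibratome's vertical vibration, fit a new blade and slow to about 0.05 mm/s.

If you can't get NMDG today, perfuse with your sucrose and recover in half sucrose, half ACSF. Try any further changes on a spare adult before using the cohort.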